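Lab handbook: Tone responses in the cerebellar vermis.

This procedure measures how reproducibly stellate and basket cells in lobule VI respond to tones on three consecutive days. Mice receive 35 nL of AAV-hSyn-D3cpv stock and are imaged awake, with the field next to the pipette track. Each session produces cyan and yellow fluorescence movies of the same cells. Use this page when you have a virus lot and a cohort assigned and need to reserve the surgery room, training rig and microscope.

Fix the last imaging day first, no later than day 10 after injection with mannitol or day 5 without, and arrange everything else backward from it. Do not wait the usual three weeks. These interneurons are bright by days 3–4, but may be usable only until about day 6, or day 12 with mannitol. Their axons bleb, and death follows within 2–4 days.

1. **Pilot each lot and dose.** Take stacks of the same cells every two to three days from day 3, looking for beaded basket axons, swollen somata and missing cells. Put the deadline two to three days before the first change. The default dates have limited support, and lower titers or more distant fields may allow much longer.
2. **Compute the latest start.** With injection as day 0, use deadline − (sessions − 1) × spacing. Three daily sessions must begin by day 8 with mannitol. Without it they must begin by day 3, which leaves no room for training after recovery. Reserve days 6–8 with mannitol, keeping two days for mishaps.
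3. **Habituate before surgery.** Complete handling, apparatus familiarization and injection habituation in advance, because there is little time afterward. For extended head-fixation training, implant the headplate in an earlier surgery.
4. **Give mannitol as approved.** Inject 15% solution at 30 mL/kg intraperitoneally, 15 minutes before the virus. It roughly doubles the usable period, possibly by dispersing the virus. This estimate assumes window implantation 24 hours later, so pilot same-day implantation separately.
5. **Allow about three days of recovery.** If the mouse is well, train head fixation and map cells on days 3–4, when they first become bright enough.
6. **Monitor structure.** Take stacks at each session and about three days after the last, because moderate brightness and normal resting calcium do not guarantee health. Flag recordings made shortly before damage. Inspect unimaged fields too, since damage there argues against photodamage.
7. **Counterbalance any treatments.** Otherwise, declining health can look like an effect of whichever comes last.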